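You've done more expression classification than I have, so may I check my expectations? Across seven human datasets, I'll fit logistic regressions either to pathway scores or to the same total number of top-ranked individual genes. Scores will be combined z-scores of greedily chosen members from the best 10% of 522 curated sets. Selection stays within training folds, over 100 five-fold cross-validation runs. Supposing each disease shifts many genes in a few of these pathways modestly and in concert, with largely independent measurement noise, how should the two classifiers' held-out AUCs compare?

Let's follow one transcript. Disease nudges it upward along with its pathway partners, extraction freezes that state, and measurement adds its own noise. Nothing in our later processing changes the sample, so both classifiers receive the same weak signal. Alone, our transcript competes with thousands of others, some ranking highly by luck, and then receives a noisily estimated coefficient. In a pathway score, it shares one coefficient with its partners. With nine equally shifted genes and independent noise, we get roughly three times the standardised separation of one.

Could any grouping do that? Averaging helps only if the members carry signal. Random sets would usually contain few shifted genes, whereas our relevant pathways contain many. Greedy selection might recover some benefit from random sets, but matching the curated ones would require signal scattered widely, contrary to our premise. Size-matched random sets would measure that contribution.

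We might also overfit the greedy search, but selection stays inside the training folds, so lucky choices won't inflate held-out performance.

We should therefore expect higher held-out AUCs for pathway scores in most datasets, probably by a modest margin, since the gene classifier also pools information. The gap should be largest with small training sets and narrow as sample size grows.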